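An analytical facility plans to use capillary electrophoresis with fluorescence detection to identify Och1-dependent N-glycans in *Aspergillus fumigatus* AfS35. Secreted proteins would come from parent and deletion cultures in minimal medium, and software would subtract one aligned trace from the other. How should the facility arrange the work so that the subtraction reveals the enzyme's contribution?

At equal protein input, an Och1-dependent peak contains cellular glycan plus background in the parent, and only background in the mutant. Therefore:

parent − mutant = Och1-dependent glycan made in that medium.

That amount is undetectable in minimal medium but detectable in Sabouraud broth, so the planned subtraction would miss a real contribution. Grow both strains in both media, with uninoculated blanks. Add a *gpdA*-complemented mutant to show what strongly expressed Och1 can make. Assign to Och1 those parental peaks that mutant and blank lack and complementation restores.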